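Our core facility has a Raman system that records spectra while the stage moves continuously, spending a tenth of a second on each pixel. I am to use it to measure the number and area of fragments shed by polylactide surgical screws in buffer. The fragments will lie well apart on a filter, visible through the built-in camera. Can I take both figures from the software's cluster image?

I should test that first. Rapid stepped maps miss polylactide particles and understate their area. The spectra may be too faint to classify, or the grid may be too coarse. Continuous scanning could share the problem, but labs report differing results. On a few uncrowded fields, I will count and outline fragments in the camera image, identify each with about 20 seconds of signal near its centre, and overlay the cluster image. If confirmed counts and outlines agree well enough, I will scan. Otherwise, I will target every fragment optically.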